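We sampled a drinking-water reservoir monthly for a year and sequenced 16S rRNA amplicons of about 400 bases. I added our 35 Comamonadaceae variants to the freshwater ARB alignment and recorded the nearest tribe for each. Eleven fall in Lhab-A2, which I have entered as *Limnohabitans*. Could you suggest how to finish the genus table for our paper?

Hold those eleven entries for now. Lhab-A2 appears to combine true *Limnohabitans* (LimD) with relatives of *Polaromonas*. So few bases separate these genera that small errors in the reference alignment can regroup them, and bootstrapping only resamples the same misaligned columns.

Export references covering each candidate tribe, and add near-full-length sequences from cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and every other neighbouring genus. Then comes the step that matters most: remove all gaps and realign the references together with your variants in MAFFT.

Select a substitution model from the data and build maximum likelihood and Bayesian trees. Repeat with everything trimmed to your amplicon, and with the original alignment for comparison. Trust the realigned groups that keep their support at both lengths.

If Lhab-A2 divides, see which part each variant joins. Where your reads cover the probe sites, expect both the R-BT065 and Rho-BAL47 targets in LimD, and neither in the *Polaromonas* relatives. Enter a genus only where placement is stable and the available signatures agree. List the remainder as Comamonadaceae with their tribe label.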